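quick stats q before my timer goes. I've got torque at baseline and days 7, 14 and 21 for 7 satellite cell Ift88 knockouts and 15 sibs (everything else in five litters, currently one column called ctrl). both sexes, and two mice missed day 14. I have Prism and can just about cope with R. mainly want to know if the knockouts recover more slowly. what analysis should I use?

Use a mixed-effects model and test the genotype-by-day interaction. It handles repeated measurements and keeps the two mice that missed day 14, provided they weren't missed because they were doing badly.

1. Split ctrl by actual genotype and tamoxifen treatment first. Losing one Ift88 copy in satellite cells can reduce ciliation and regeneration, so counting induced Cre-positive flox/+ mice as controls can shrink your knockout effect. Keep them separate even if they don't differ significantly from the other sibs, since groups this small can miss a partial deficit. Use tamoxifen-treated Cre-positive +/+ mice as the reference if you have enough, or otherwise tamoxifen-treated Cre-negative sibs, which keep both copies but don't control for Cre.
2. Make one row per mouse per post-injury day, with columns for mouse, litter, sex, genotype, baseline, day and torque. Leave missing values as NA.
3. Run this in R, treating day as a category because recovery is rarely linear:

```r
library(lmerTest)
library(emmeans)
d$day <- factor(d$day)
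m <- lmer(torque ~ genotype*day + baseline + sex +
            (1|litter) + (1|mouse), data=d)
anova(m)
e <- emmeans(m, ~ genotype*day)
pairs(e, by="day", infer=TRUE)
contrast(e, interaction="pairwise", adjust="holm", infer=TRUE)
```

4. Report the knockout versus reference difference in torque gained from day 7 to day 21, with its confidence interval, from the last line. A smaller gain means slower recovery over that window. A constant gap means the knockouts were already behind by day 7.

If you get a singular fit because litter variance is zero, drop that term. Keep sex as an adjustment, since seven knockouts are too few to analyze the sexes separately.

For a quick version in Prism, use the same split groups and enter percent of baseline for days 7, 14 and 21 in a Grouped table, with one subcolumn per mouse. Choose the mixed-effects analysis with Geisser-Greenhouse correction and Šídák comparisons, though this won't adjust for sex or litter. Either way, plot each mouse's curve so you can see whether one animal drives the result.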